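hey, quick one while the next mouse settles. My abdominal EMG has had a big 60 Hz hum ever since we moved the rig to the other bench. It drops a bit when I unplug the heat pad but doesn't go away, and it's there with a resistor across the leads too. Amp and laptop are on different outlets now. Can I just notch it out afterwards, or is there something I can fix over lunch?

It's probably a ground loop from the separate outlets, and very fixable over lunch. Put the amp, digitizer and laptop on one power strip, and connect the table and any shielding to a single ground point at the amp.

Leave the resistor on and run the laptop on battery. If the hum collapses, that's your loop. If not, check for a ground wire left off in the move, twist the leads together, move them away from power bricks, and unplug nearby devices one at a time. The heat pad is adding some too, so swap to a DC or circulating water pad.

A 60 Hz notch is a reasonable fallback if nothing clipped, but it removes some real EMG and leaves the harmonics. Save the raw traces and filter every group identically.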